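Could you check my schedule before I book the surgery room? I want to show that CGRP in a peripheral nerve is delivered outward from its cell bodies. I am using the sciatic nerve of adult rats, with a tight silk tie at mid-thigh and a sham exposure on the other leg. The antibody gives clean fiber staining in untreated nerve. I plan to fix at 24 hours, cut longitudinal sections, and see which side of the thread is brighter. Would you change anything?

In mammalian nerve at body temperature, fast transport delivers peptide vesicles quickly enough to produce an obvious pileup within hours of a tie. This is well established for CGRP in rat sciatic nerve, so your schedule is sound.

A next-day harvest can mislead in Aplysia kept near 15°C. There, visible buildup may be absent, and one waits three days for staining to fade in the disconnected axons. Your rats give you no reason to wait for that slower signal.

Operate with your approved anesthesia and analgesia, perfuse at 24 hours, and mark the proximal end of each nerve. Section and stain tied and sham nerves together. Image them at identical settings, chosen so that the brightest region does not saturate. Then plot background-subtracted intensity over several millimeters on each side of the thread.

Strong proximal accumulation above the sham level indicates outward transport. A smaller distal accumulation can reflect returning material and does not alter that reading. Go ahead and book the room.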